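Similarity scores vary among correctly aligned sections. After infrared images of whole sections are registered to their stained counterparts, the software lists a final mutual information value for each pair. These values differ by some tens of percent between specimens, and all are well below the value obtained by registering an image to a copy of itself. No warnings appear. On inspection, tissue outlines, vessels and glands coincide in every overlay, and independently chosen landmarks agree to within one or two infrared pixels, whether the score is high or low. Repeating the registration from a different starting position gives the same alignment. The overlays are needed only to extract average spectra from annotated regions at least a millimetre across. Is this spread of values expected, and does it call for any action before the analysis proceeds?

Yes, the spread is expected, and the analysis can proceed without any change to the registration.

Mutual information measures how well intensities in one image predict those in the other, so it depends on image content as well as alignment. Specimens differ in tissue composition, staining, thickness and the amount of blank background, and these can readily shift the value by tens of percent. The score is useful for comparing candidate alignments of the same pair, but it has no universal pass mark and does not reliably rank different specimens.

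Registering an image to itself gives a much higher value because every intensity predicts its counterpart exactly. Infrared absorbance and stain colour reflect different properties at different resolutions, so even a perfectly aligned pair will fall well short of that ceiling.

The checks already made are the ones that matter. Anatomical structures coincide, independent landmarks agree regardless of score, and a different starting position leads to the same solution. An error of one or two infrared pixels is also small for this purpose. With pixels of 5 to 10 µm, for example, it amounts to at most 2% of the width of a 1 mm region.

All the pairs can therefore be kept, including those with low scores. When transferring the annotations, it is sensible routine practice to shrink each by two or three infrared pixels, which keeps mixed boundary pixels out of the averages. The landmark error in micrometres is the figure to report as the measure of registration accuracy.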